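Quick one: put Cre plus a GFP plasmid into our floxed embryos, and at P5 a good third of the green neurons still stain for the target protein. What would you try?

I'd first check whether those cells have recombined, because my best bet is that some got GFP but too little Cre. Repeat with CAG-Cre-IRES-GFP at about 1 µg/µl, or keep your Cre plasmid and swap to a Cre-dependent GFP, so that green reports Cre activity. Meanwhile, stain spare sections for Cre. If the target-positive cells are mostly dim green and Cre-negative, delivery is the likely problem. If this is cortex and they also sit deeper, compare plasmid sizes, since a larger Cre plasmid may travel less far from the ventricle and miss earlier-born cells that GFP reaches. Either swap above covers that too.

If they have plenty of Cre, leftover protein is next, since a stable protein can outlast its gene by a week or more. Look at P14 to P21, or electroporate earlier if you need P5, bearing in mind that this shifts the layer you label.

If the fraction doesn't fall with age, check the staining and the allele. Signal from neighboring cells can look like it belongs to a green soma, so score thin confocal planes, ideally with knockout tissue as a control. An antibody recognizing an epitope outside the deleted exons may also detect a truncated product.

Do break the counts down by pup, too. If the positives cluster in a few animals, regenotype for flox/+.

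The fallback is to sort green cells and measure the remaining floxed exon by qPCR, since a reporter plasmid recombines more readily than a genomic locus.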